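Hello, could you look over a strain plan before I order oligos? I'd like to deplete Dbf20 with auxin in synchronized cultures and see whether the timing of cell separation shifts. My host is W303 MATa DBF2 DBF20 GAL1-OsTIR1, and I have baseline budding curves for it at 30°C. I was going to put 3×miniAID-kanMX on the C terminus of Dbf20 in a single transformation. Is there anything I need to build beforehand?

No, you can tag this host as it is. An extra step is needed when the tag lands on a weakened protein that alone provides an essential function. That happens with dbf2-2 in dbf20Δ cells, where even one miniAID repeat is lethal uninduced and CDC14-TAB6-1 must be supplied first. You have untagged, wild-type DBF2, which keeps cells alive without any Dbf20. Adding the bypass would only complicate your timing measurements.

1. Transform with your cassette and select on YPD with G418.
2. Confirm the junctions and reading frame, then freeze independent clones.
3. Grow cells in 2% raffinose, induce OsTIR1 with 1% galactose, and add 0.1–0.25 mM indoleacetic acid. Blot a time course at 30°C to learn how long depletion takes.
4. Synchronize tagged and untagged cells, and release each with and without auxin in the same sugars, allowing enough time for depletion before mitosis.
5. Score budding, DNA content and cell separation.

Expect growth to continue on auxin. Any delay may be slight because Dbf2 remains active.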